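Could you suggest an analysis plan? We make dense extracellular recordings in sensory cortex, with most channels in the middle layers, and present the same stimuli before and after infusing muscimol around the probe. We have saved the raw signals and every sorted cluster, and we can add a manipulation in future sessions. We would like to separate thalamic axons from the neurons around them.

Above all, judge each unit's remaining activity against nearby cortical cells that have become almost silent. Compute its rate under muscimol divided by its earlier rate, provided its waveform stayed stable. An axon might give about 0.2 where its neighbors give about 0.02. Because the axon itself can drop that far, searching for unaffected units would miss it. Treat these values as rough landmarks, since individual units vary widely.

Then seek independent evidence from shape, including in clusters marked small or multiunit. Average up to 50,000 raw spikes over the whole probe, correct sampling offsets, and clip the display near 5 µV. Look for a short spike preceding a broad second peak, over 1 ms long and wider than 10 channels at Neuropixels 1.0 spacing.

Call units meeting both criteria putative axons, and leave mismatches undecided. For your added manipulation, deliver 100 nL of 100 µM tetrodotoxin to the corresponding thalamic nucleus, which should extinguish them.

This guidance rests on mouse visual cortex, and results elsewhere are mixed, so use that last step to test it in your system.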